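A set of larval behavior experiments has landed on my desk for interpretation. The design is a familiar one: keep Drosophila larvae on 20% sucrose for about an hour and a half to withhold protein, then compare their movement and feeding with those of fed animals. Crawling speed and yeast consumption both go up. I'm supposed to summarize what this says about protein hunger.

Twenty percent sucrose is nearly 0.6 M, which is strong enough to dehydrate a larva. I should expect these animals to drink around twice what fed ones do, so I have two needs to account for. It would be easy to let the yeast result explain the speed, but wanting protein doesn't show that protein is why they hurry.

The decisive thing to request is a quarter of an hour on plain water after the sugar. I'll need fed larvae and larvae still on sucrose measured at the same time, with equally quick rinses, since a long wash could erase the difference. If crawling returns to fed levels, as it usually does, it has recovered with no protein supplied. I'll ask for feeding to be retested after water as well, because a rescue only speaks for the behavior measured.

Until then, my summary will present yeast intake as evidence of protein appetite. It will say that faster crawling may reflect thirst, possibly alongside hunger, and that this design cannot tell them apart.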